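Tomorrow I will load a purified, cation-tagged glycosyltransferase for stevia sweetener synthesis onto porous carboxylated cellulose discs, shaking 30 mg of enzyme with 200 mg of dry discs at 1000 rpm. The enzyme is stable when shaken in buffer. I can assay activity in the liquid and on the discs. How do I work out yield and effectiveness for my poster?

Measure dissolved protein alongside activity, before and after loading, counting the rinses. Here, activity disappears about twice as extensively as protein, so using it alone roughly doubles your yield and halves your effectiveness. Stability in buffer cannot exclude a loss that requires discs.

The fraction of protein removed is your protein yield. Effectiveness is disc activity divided by (milligrams bound × starting units per milligram). If the liquid's units per milligram drop, show the fraction of activity removed as "apparent activity yield" beside the protein yield, and mark effectiveness as protein-based.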